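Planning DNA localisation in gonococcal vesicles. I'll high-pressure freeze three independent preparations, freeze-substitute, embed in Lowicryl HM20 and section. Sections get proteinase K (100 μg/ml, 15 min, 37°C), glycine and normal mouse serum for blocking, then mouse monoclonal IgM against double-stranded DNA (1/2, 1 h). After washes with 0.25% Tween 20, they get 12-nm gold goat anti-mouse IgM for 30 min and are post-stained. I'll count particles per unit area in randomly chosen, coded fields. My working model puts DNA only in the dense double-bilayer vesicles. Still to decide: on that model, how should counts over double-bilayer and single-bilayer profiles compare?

If gold reported only DNA, I would expect labelling over double-bilayer profiles and near-background counts over single-bilayer ones. So I need to trace what else could hold gold on these sections.

Proteinase K should uncover DNA at the resin surface. It could release a little, but embedded DNA is unlikely to move wholesale between vesicles. Glycine quenches any aldehydes, and Tween reduces weak sticking, so neither should create a false pattern.

The normal mouse serum is more troubling. It contains mouse IgM, which the gold conjugate cannot distinguish from my primary. Serum has roughly a few hundred micrograms of IgM per millilitre, so even a block of a few percent supplies around ten micrograms per millilitre, potentially comparable to the monoclonal. It goes on first, precisely to coat sticky sites. Natural IgM also includes antibodies that recognise bacterial glycans and lipids, and both vesicle types carry outer-membrane lipooligosaccharide, which survives proteinase K. Tween washes will not reliably remove such multivalently bound antibody.

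How much would matter? Only DNA exposed at the section surface can be labelled, so I expect at most a few specific particles per profile. Even about one serum-derived particle per profile would seriously blur the contrast, and that is plausible here. Subtracting counts over empty resin would not correct binding concentrated on vesicles.

As written, I therefore expect gold over both double-bilayer and single-bilayer profiles, probably with some on the resin, even if the model is right. Any double-bilayer excess would be compressed and might disappear, and single-bilayer labelling would not demonstrate DNA. I would replace the mouse serum with BSA or normal goat serum and include no-primary, irrelevant-IgM and DNase-treated sections. With that change, the model predicts DNase-sensitive enrichment over double-bilayer profiles and background counts over single-bilayer ones.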